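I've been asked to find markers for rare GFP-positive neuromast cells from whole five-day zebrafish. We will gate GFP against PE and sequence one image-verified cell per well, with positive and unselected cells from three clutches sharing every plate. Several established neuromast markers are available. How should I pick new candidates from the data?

Plate effects needn't worry me, since both groups share each plate. More interesting is that a single label selects from an entire animal, and labels can admit strangers, as when a granulosa cell stain also counts another population in sex-reversing mouse gonads. In pooled larval sorts, digestive cells probably slip through despite gating and microscopy, and their abundant pancreatic transcripts can bury real markers and outrank stress genes.

But that requires the strangers' RNA to be merged with the target's. Each of my profiles comes from one cell, so a pancreatic cell will be identified by its own transcripts. The standard analysis will do, with no added dissection or second label. I'll cluster the cells, recognise the neuromast cluster by its established markers, and take its most distinctive genes forward.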